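Living cells react to the steps that ready them for an assay, and that reaction can end up in the result. Drugs used to freeze ribosomes in place illustrate this. Strong or prolonged treatment can diminish the association being measured between ribosomes and a regulatory protein, probably because cells respond by arresting translation initiation.

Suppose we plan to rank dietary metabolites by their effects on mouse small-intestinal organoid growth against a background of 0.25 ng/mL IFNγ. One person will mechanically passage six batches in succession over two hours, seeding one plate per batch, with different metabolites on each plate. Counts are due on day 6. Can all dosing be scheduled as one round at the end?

That schedule catches cells at different intervals after a disturbance. Passaging, like the ribosome drug, changes the state being assayed. The last plate would meet IFNγ freshly injured, so its metabolites would rank unfairly low. The drug can be made milder, whereas here the remedy is time.

Even this dose lowers establishment when given immediately, but not after 90 minutes. Intermediate delays are untested.

1. Record each batch's disruption time and feed with cytokine-free medium.
2. Stagger dosing so that every plate gets the same recovery, at least 90 minutes and conveniently 24 hours.
3. Refresh after two days and remove IFNγ after four, because five can deplete stem cells.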